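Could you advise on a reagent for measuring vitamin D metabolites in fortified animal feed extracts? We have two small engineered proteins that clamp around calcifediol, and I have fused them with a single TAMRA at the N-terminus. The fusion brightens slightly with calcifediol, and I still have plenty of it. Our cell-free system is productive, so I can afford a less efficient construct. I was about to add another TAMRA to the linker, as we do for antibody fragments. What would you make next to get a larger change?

Keep one dye. Even with ample yield, a linker dye can reduce the response, possibly because the dyes go on quenching each other after binding. It is likely to help only if binding separates them.

First, count the tryptophans in each protein and check their accessibility if you have structures. They quench by contact, so put the richer protein directly after the N-terminal dye, with about eight flexible residues as a spacer. Use about fifteen between the proteins, purify through a C-terminal tag, and try ATTO520.

Next, diagnose both your existing and new fusions. At equal concentrations, measure fluorescence with solvent alone (F0), with saturating calcifediol (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden). If Fden/F0 is near one, change the dye or its position. If it is high but (Fsat − F0)/(Fden − F0) is low, you already have enough quenching and should work on releasing it.

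These preferences come from one domain pair in buffer, so compare both orders by Fsat/F0, then titrate the winner and fit a four-parameter logistic curve.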